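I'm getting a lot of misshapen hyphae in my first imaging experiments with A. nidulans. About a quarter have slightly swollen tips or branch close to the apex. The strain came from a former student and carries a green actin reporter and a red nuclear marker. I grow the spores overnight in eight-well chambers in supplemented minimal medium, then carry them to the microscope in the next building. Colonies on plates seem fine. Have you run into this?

This is a common problem, and I'd suspect the trip between buildings first. Cooling and sloshing interrupt polarised growth, and tips often swell or branch as they restart. To check, look at a chamber in brightfield straight from the incubator, then again after the journey.

1. If they only look odd afterwards, carry them level in a prewarmed insulated box and allow 30 to 60 minutes to recover at their growth temperature. Better still, grow them beside the microscope. Old bulges will remain, so judge the new growth.
2. If they're already misshapen, suspect the actin reporter, since too much Lifeact or a similar probe can disturb tips while colonies look normal. Grow an untagged strain in the next well and see whether your brightest cells look worst. If so, use a dimmer transformant or lower the expression. If the construct is alcA-driven Lifeact, even glycerol can give enough to stabilise actin, so try 2% threonine plus 0.01% glucose as the carbon source, which partly represses the promoter. For alcA-driven tropomyosin, use glycerol without inducer.
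3. If the untagged strain also looks bad before moving, try fresh medium, check the supplements against the genotypes, and reduce crowding to a few thousand spores in 300 µl per well.
4. If swelling develops only in imaged fields, reduce the light and frame rate.

Growing and imaging at the same temperature, around 28°C, helps a lot. Without a heated stage, grow them at room temperature and allow extra time.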